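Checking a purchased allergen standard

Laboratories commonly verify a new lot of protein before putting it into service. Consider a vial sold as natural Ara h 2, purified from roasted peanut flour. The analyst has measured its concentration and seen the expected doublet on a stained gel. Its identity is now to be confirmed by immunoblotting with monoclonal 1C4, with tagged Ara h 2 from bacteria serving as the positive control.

Disulfide-rich antigens are often blotted without reductant to preserve their epitopes, but here that custom can get a good lot rejected. Antibody 1C4 may fail to detect the unreduced natural protein while still binding the recombinant, so a positive control band does not validate the conditions. Heat both proteins in SDS sample buffer containing 75 mM DTT (95 °C, 10 minutes), and load 2 µg of each. Judge the lot by its reduced lane, looking for reactive bands near 16–18 kDa. This requirement is not universal, and other antibodies should be checked under both conditions.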